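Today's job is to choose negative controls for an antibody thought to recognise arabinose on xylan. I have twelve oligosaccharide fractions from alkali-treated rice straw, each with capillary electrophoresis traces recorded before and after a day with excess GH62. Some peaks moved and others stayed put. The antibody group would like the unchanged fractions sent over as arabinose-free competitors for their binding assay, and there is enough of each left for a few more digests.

The label "arabinose-free" rests entirely on GH62 doing nothing, and grass xylan can carry side chains on consecutive xyloses. An arabinose can survive GH62 when the next xylose bears arabinose or glucuronic acid, possibly because the neighbour obstructs the enzyme. A full day with excess enzyme does not exclude this. If I send such a fraction and it competes for the antibody, the group could wrongly conclude that binding does not need arabinose.

First I will list what is known about each side chain: its linkage, any sugar capping it, and the substitution of both neighbouring xyloses. I expect GH62 to remove isolated, uncapped arabinose. For crowded arabinose, I expect an unmoved peak and little or no free sugar.

The deciding experiment is to digest separate aliquots with GH62 and GH51, since GH51 can remove crowded residues. A substrate with isolated arabinose will show that both enzymes are active. I will judge shifts against each undigested fraction, because branched sugars do not migrate by residue count.

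A peak that moves with both enzymes probably has isolated arabinose. One that moves only with GH51 probably has crowded arabinose. Either result disqualifies the fraction. A peak that resists both could lack arabinose or have it capped, so I will try a GH3 xylosidase known to remove xylose caps and then repeat the digests. Crowding might block GH3 too, so a negative result will not clear a fraction.

I will check fully debranched products against linear standards, and confirm the structure of every proposed control by tandem mass spectrometry or NMR before sending it.

The evidence for this neighbour effect is qualitative and covers very few enzymes, and other labs report mixed results. I will therefore run known isolated and adjacent substitutions with our own stocks before using up the fractions.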